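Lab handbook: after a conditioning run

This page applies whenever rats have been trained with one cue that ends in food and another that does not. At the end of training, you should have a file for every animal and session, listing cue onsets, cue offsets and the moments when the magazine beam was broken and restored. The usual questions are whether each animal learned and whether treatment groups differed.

Rats given identical training reveal learning in different measures, and the best measure can change, so magazine time alone overlooks some learners.

1. Score entries, percent time and cue length minus first-entry latency on each trial, to catch checkers, waiters and early arrivers. For consistency, record inactivity as zero and decide beforehand how to handle rats already inside.
2. Gather each rat's cues and sessions into one matrix. If learning came late, consider a shared later window, because early variance can dominate.
3. Z-score whole columns within the rat. Splitting by cue or session deletes the contrasts you want.
4. Run an unlabeled principal component analysis per rat. This matters because no single weighting suits everyone.
5. Orient the first component toward approach, since its sign is arbitrary.
6. Average by cue and session, then test group × cue and group × cue × session by mixed ANOVA, because discrimination is a difference between cues.
7. Report all three raw measures and check the component against them, as it can reflect drift and is not widely validated. Declare nonlearning only when all agree.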